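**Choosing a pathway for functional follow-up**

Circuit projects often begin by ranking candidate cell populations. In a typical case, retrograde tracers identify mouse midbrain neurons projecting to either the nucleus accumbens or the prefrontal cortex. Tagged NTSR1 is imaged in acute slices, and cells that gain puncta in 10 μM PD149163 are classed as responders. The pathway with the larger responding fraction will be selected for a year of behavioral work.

Puncta record both drug-evoked uptake and earlier uptake, probably provoked by peptide escaping during dissection. A responsive population can therefore arrive depleted of surface receptor and be wrongly ranked last. Before classifying cells, obtain data from slices recovered and stored in the reversible blocker SR48692 (1 μM). Remove it just for imaging, capture a drug-free baseline, and stimulate with 10 μM PD149163, which remains effective despite residual blocker. The gain is unquantified, so verify it against unprotected slices before committing to a pathway.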